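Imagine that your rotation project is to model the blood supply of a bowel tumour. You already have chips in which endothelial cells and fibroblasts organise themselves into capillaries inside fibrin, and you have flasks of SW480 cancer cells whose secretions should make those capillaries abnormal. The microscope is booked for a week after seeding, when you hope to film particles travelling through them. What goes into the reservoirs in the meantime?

Your starting answer is one part tumour-conditioned medium to two parts fresh. Most people reach for fifty-fifty, but at that strength and above, vessels go on sprouting and swelling, and you cannot count on flow. Tumour-associated markers keep climbing as the network deteriorates, so staining will lure you upwards. Let perfusion choose your dose.

First, leave 20 mL of medium on roughly a million tumour cells for five days, and clear out the debris.

Second, give newly seeded chips complete endothelial medium for 24 hours. Then take away the added VEGF and FGF, from your controls too. We start there because that is the schedule on which one-third works.

Third, begin conditioning at 48 hours. Every 3 mL needs 1 mL conditioned medium and 2 mL fresh, with the remaining supplements at 1.5-fold in the fresh portion so that they finish at normal strength.

Fourth, reset a 10 mm reservoir height difference each day and reverse the direction, aiming for a few micrometres per second through the gel. Change millilitre-sized reservoirs every two days. Tiny ones may need changing daily.

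Fifth, at about 168 hours, watch 70 kDa dextran cross before you add particles. You want twisting, bulbous vessels, roughly half again as wide as controls, although length and branching may be unchanged. Some fragmentation near day five is normal. Detached gel or blocked dextran is your signal to cut the dose.

How firm is all this? The ceiling is qualitative and rests on a single colorectal line, so try fractions around and below one-third, alongside matched medium that never met tumour cells. Labs also differ over growth factors, and some get open, unconditioned networks without removing them. Run withdrawal beside continued supplementation, with and without conditioning, especially if your controls flow badly. Compare shape and perfusion on day seven.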